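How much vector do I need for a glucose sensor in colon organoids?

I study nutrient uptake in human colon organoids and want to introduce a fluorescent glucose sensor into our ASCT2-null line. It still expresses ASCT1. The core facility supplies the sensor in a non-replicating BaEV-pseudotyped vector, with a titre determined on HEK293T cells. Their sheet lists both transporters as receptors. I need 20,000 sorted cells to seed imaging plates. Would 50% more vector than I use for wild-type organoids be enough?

Best answer: A facility obtains its titre by diluting vector onto ordinary cells and counting those that light up. Those cells carry ASCT2, which accounts for nearly all BaEV entry. Human ASCT1 can drive strong cell fusion, but on its own it may leave your effective titre a thousandfold or more below the label. An extra 50% cannot cover that.

The simplest solution is to request the sensor with VSV-G, which needs neither transporter. If you must use this stock, proceed as follows.

1. Dissociate the actual ASCT2-null line and test several doses. Include wild-type organoids and, if you can obtain it, a line lacking both transporters to measure background. Without that line, you cannot confidently attribute rare positives to ASCT1.
2. Handle all samples alike. Background can be around 0.01% and approach 0.1% with spinoculation, which improves entry only severalfold. Acquire enough events for about 100 positives, meaning 100,000 events at 0.1%.
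3. Subtract background to obtain the positive fraction f. Calculate relative efficiency as r = −ln(1 − f)/MOI, where MOI is the nominal number of transducing units per cell.
4. Predict other doses with f = 1 − exp(−r × MOI), staying within the range you tested.
5. Divide the required yield by (f × recovery). If f were 0.001 and recovery 50%, your 20,000 cells would require sorting 40 million.
6. If you cannot supply that many cells or enough vector, change envelope, or collect a few positives and regrow them. Check transporter expression in the regrown organoids, because rare positives may be atypical.

The evidence for the size of this gap is thin and comes from engineered HEK293T cells. Use it as a warning of the likely scale, and let your organoid pilot supply the planning number.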